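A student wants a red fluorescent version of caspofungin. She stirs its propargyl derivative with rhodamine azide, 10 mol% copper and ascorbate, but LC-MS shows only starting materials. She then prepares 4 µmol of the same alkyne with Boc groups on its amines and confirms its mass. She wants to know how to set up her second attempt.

**1. Why might the usual approach, protecting the amines and repeating the reaction, fail again?**

Caspofungin binds metals, and protection leaves many neighboring hydroxyls and amides. These probably can still capture the scarce copper, so she may again get no product.

**2. What should go into her vial?**

Above all, she should include a copper ligand. She dissolves her alkyne and 8 µmol of azide in 0.5 mL of DMF under argon. As trial loadings, she adds 0.8 µmol of copper(I) iodide premixed with 0.8 µmol of 2,2′-bipyridine, then 1.6 µmol of sodium ascorbate. After two hours at room temperature, she looks by LC-MS for a rhodamine-absorbing peptide whose mass equals both reactants together. If conversion lags, she heats to 60°C.

**3. Would success prove that copper had been trapped?**

No. Bipyridine may also stabilize copper(I) or speed catalysis. Support for the explanation is limited, and laboratories have had differing outcomes. She can check by seeing whether her protected peptide suppresses the ligand-free coupling of a simple alkyne.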